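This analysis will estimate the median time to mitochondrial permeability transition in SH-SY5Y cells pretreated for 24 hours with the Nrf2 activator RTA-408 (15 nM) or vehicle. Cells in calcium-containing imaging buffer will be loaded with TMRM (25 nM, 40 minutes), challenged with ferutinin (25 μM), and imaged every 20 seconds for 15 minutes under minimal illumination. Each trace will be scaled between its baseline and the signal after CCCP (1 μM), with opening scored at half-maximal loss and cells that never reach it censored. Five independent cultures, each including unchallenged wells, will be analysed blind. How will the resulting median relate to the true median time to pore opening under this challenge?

Timing permeability transition by dye loss derives from work on isolated mitochondria and intact cells such as hepatocytes and myocytes. It relies on mitochondria staying polarized until the pore opens, and on fluorescence following potential quickly. SH-SY5Y cells have polarized mitochondria and a calcium-sensitive pore, and 25 nM TMRM is normally non-quenching, so depolarization should give a straightforward fall.

The main question is whether ferutinin could depolarize mitochondria without opening the pore, since it carries calcium electrogenically. To distort the median, that current alone would have to remove half the TMRM signal well before opening in many cells. However, ferutinin acts chiefly by loading the matrix with calcium, and respiration can largely offset that charge movement until overload triggers the pore. Its characteristic collapse of potential in intact cells is calcium-dependent and sensitive to cyclosporin A, unlike that caused by a protonophore. Some early sag is plausible, but the large, abrupt fall should mainly mark opening. A cyclosporin A arm would confirm that assignment in these cultures.

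Dye handling also matters, because neuroblastoma cells can export rhodamines and Nrf2 activation could change efflux or resting potential. Scaling each trace between baseline and CCCP removes most differences in starting brightness, and unchallenged wells would expose drift large enough to imitate opening. Redistribution after collapse adds a lag of roughly tens of seconds, and sampling adds up to 20 seconds. These delays would matter mainly if opening occurred within the first minute or so.

The resulting median should therefore approximate the true median time to sustained, cell-wide pore opening, running slightly late by a similar amount in both groups. It should be obtained by Kaplan–Meier analysis with censored cells retained, and reported as greater than 15 minutes if fewer than half the cells reach the threshold.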